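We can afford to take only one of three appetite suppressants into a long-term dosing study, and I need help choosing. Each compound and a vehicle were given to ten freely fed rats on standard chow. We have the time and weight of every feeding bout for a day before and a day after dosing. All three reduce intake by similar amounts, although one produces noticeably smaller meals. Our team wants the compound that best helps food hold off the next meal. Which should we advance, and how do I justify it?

Base the choice on how long rats wait at the same gut fullness, which you must first reconstruct from their records. Ranking by interval divided by meal size could favour the small-meal compound even if it adds no delay. Small meals often land on undigested food, and dividing baseline waiting time by fewer grams inflates the score further.

1. Start each rat at zero after a long pause in the predose record. For successive bouts, calculate start = max(0, √previous_end − k × gap/2)² and end = start + grams. The gap is the time since eating last stopped.
2. Give all four groups the same emptying constant k. If you know that x₀ grams clear in time T, use 2√x₀/T. Otherwise, pick the value that best predicts held-out vehicle intervals.
3. Group bouts into meals by one rule, and pair every complete postdose intermeal interval with fullness at its start. Keep light and dark intervals apart, but let fullness run on between phases.
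4. Fit `interval ~ fullness * compound + (1 | rat)`, with random slopes if they can be estimated. The intercept represents baseline waiting, and the slope represents extra delay per gram.
5. Compare each compound with vehicle on slope and on predicted interval at fullness values that all groups reach. Favour the one that lengthens those intervals, noting that a steeper slope is what indicates more delay per gram.
6. Check the lines against moving averages and compare prediction errors with the ratio's. Expect wide scatter and weaker dependence in darkness. Rerun at 0.5 and 1.5 times k, and call the ranking unresolved if it changes or the differences are too uncertain.
7. Use logistic regression on fullness to model whether each bout ends its meal. A compound may stop meals sooner while barely changing intervals.

Before claiming that the winner increases sensitivity to fullness, measure gut emptying, because persistently slower emptying can produce the same pattern.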